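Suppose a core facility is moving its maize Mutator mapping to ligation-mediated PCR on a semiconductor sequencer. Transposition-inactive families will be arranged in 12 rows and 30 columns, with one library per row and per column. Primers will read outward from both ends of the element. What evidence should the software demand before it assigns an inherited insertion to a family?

Each insertion supplies two junctions, which are amplified and aligned separately. In high-cycle nested Mutator libraries, about a quarter of sites return only one, and totals vary several hundredfold between insertions. Demanding two ends or a typical abundance therefore discards many sites, whether the fault lies in amplification, as seems plausible, or in alignment.

However, an insertion detected in both its pools usually gives counts within twofold. An inherited insertion also belongs in one row and one column, whereas a somatic one ought to reach just one pool if they receive opposite leaves. This suggests using position as the evidence.

Sample that way, shift reverse-read starts eight bases left for the nine-base duplication, sum both ends, and divide by pool totals. Provisionally assign sites present in exactly one row and one column, however unequal the counts.

Your chemistry could have a different bias, so tabulate the one-ended fraction. Run locus-specific PCR on about 20 one-ended or weak calls and as many strong, two-ended ones, with several siblings each. Accept the former if confirmation rates are similar; otherwise raise the read minimum.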